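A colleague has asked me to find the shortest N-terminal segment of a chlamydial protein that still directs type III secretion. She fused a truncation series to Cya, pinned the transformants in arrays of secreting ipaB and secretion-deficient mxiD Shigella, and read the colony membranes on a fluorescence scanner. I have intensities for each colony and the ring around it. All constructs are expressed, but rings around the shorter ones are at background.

Most people would plot ring intensity against length and put the boundary where it reaches background. But the scanner is still measuring halos, and a secreted fusion can fail to make one. That plot could make dispensable residues look essential. I need liquid-culture results for every ringless construct, including the very shortest.

First, I will accept constructs with a clear ring in ipaB and none in mxiD. I will grow all the others in both strains to exponential phase, alongside known secreted and non-secreted fusions.

Next, I will separate cells from medium, concentrate the supernatants about 25-fold relative to the pellets, and immunoblot both for Cya. Every construct gets reprobed. I need cAMP receptor protein to remain in the pellet to rule out lysis, and IpaD to reach the ipaB supernatant to show that this transformant secretes.

Then I will account for expression, which truncation can change considerably. A very abundant short fusion might leave a trace in concentrated medium and pull my boundary too far the other way. From unsaturated scans I will calculate (S/c)/(S/c + P), where S is the supernatant band, P is the pellet band, and c is the ratio of culture volumes those lanes represent. If c is 25, equally bright bands mean that only about 4% is outside. No cutoff has been validated, so I will read the fractions against my reference fusions.

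A clear share outside ipaB alone counts as a signal. An expressed fusion with nothing outside, or only a trace despite very high expression, counts as no signal. If expression or a control fails, or mxiD releases the fusion, that length stays unresolved.

Only then will I name the shortest secreted segment, noting the assay for each length. Shorter segments might simply be presented poorly next to Cya, so the boundary will apply to these fusions in Shigella.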